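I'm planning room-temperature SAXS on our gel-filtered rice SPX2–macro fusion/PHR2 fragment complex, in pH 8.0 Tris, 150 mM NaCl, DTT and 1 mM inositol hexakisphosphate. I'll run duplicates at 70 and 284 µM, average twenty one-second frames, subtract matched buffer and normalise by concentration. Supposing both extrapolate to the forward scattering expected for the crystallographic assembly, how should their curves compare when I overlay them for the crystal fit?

Taking roughly 60 kDa per fusion–PHR2 pair, the samples contain about 4 and 17 mg/mL, or twice that if the molarities refer to a 2:2 assembly. The higher concentration occupies roughly 1–3% of the volume, so interparticle interference could depress the lowest angles by ten percent or more. However, 150 mM salt screens charge within about 0.8 nm, and repulsion, aggregation or dissociation would each shift the normalised forward scattering. Agreement with the expected value at both concentrations limits these effects to about the measurement error, barring an unlikely cancellation.

Ligand could also run short. The concentrated sample contains about 0.28–0.57 mM sites against 1 mM inositol hexakisphosphate. Even if that is the total supply, at least 0.4 mM remains free, well above the expected micromolar to tens-of-micromolar dissociation constant. Both samples should be nearly saturated, and any resulting buffer mismatch is small beside the protein signal.

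Twenty seconds of synchrotron exposure could deliver kilograys or more to a stationary sample, enough to cause aggregation. Tris and DTT scavenge radicals, however, and appreciable aggregation would have raised the forward scattering. Comparing early and late frames before averaging is sufficient.

The normalised curves should therefore superimpose within error, with essentially the same radius of gyration and with the 70 µM curve up to about four times noisier at high angles. Either can be used for the crystal fit, or the dilute low-angle data can be merged with the concentrated high-angle data, using a model that includes the macro domains and missing flexible residues.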